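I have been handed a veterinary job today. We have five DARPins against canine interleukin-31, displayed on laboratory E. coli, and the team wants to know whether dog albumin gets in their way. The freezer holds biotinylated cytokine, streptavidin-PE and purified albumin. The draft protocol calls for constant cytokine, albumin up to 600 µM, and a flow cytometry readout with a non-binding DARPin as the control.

What would no interference look like? My instinct says a horizontal line, but concentrated albumin can push up the signal of cells that capture target. My non-binder captures nothing, so it would miss this entirely. I could then pass a clone whose real loss was offset by the gain. The effect has only modest support, from staphylococci, so I need to see whether it occurs in E. coli.

My priority is therefore an unrelated interleukin-31 binder that ignores albumin, displayed identically and tested at every albumin concentration. I will keep the negative to catch sticky staining, and make sure our tag ignores albumin too.

For each tube I will remove background and divide by display. Then I will take each clone's fold change from zero albumin and divide it by the reference's. Around one means comparable tolerance, and well below one makes me suspect competition. That arithmetic is unvalidated and assumes equal proportional gains, so I want a second reference and similar occupancy.

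If all the binders climb together, I will write only that binding is retained.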